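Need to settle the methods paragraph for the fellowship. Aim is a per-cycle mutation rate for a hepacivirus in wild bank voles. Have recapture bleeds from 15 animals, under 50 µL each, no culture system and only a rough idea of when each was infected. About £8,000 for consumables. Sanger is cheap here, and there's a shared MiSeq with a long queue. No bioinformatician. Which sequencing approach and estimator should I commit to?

Commit to Primer ID amplicon sequencing on the MiSeq, with the lethal mutation estimator: premature stops divided by nonsense opportunities, each possible change weighted by one third. It needs neither infection dates nor culture, and Sanger would probably yield only a handful of stops.

- Quantify RNA first, aiming for at least 10,000 tagged templates per animal across two or three 400 base NS3 or NS5B amplicons.
- Include a synthetic transcript control, because tagging cannot remove reverse transcription errors, and promise an upper bound if the signal approaches that background.
- Use recaptures to identify persistent stops, since inherited copies inflate the rate. At this depth stops also recur independently, so count repeats once per animal only where excess frequency and linked mutations support common descent. Report the uncollapsed estimate too.
- Reserve about £2,000 for analysis help with the existing TCS pipeline, if the funder allows, and outsource sequencing if the queue slips.

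If titres are low, use endpoint-dilution Sanger and aim for within-host diversity instead.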